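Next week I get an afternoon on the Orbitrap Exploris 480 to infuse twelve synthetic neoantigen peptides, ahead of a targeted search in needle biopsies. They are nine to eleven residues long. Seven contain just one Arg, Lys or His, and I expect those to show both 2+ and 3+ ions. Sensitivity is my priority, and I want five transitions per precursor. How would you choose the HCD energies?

Start with those seven, because both ions have more charges than basic residues. Such precursors have lower optima overall, possibly because a loosely held proton helps break the backbone, though charge itself may matter. The best normalized energy can be half the default of 30, and needing five transitions doesn't rule that out. Sweep 4 to 42 in twos, separately for each charge state, with five randomly ordered scans per setting. Maximize the mean of the fifth-ranked fragment among those three residues or longer. Repeat for the remaining peptides, and enter each measured value.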